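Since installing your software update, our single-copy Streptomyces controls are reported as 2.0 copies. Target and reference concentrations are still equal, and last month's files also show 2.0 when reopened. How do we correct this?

The most likely cause is that the update reset the reference copy number to 2, the usual diploid default. Copy number is calculated as target concentration divided by reference concentration, multiplied by that setting, so equal concentrations give 2.0. Last month's files showing the same value points to recalculation on opening, and you shouldn't need to rerun any samples.

To correct it:

- Back up the original files, then open a copy of one run.
- In the well setup or copy number analysis settings, find the field for reference copies or ploidy. Its exact name may depend on your version.
- Set it to 1 for all wells using a single-copy reference, then reanalyse. Controls should read about 1.0, with unchanged concentrations.
- Save the setting in your plate template, and reopen the file to check that it has held. Older runs may need correcting individually.

If it already reads 1, check whether a calibrator sample has been assigned two copies. If neither setting explains it, send us the version number, an affected file and an export from before the update so we can investigate.

Meanwhile, you can export the concentrations and divide target by reference to get the correct values. Check any reports issued since the update, because your test samples will probably have been doubled too.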